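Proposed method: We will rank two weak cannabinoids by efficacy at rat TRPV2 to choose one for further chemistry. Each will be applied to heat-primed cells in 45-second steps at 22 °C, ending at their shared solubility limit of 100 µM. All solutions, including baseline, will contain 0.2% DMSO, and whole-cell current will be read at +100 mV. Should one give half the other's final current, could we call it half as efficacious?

Review: Unequal solvent exposure can be dismissed, because DMSO is constant throughout.

However, the method treats a snapshot as an endpoint. Wherever a process is interrupted early, how fast it goes gets confused with how far it can go. Cannabinoid currents through primed rat TRPV2 can keep rising for minutes at room temperature, so your apparent loser might simply be slower, and you could discard the better compound.

Priming needs to be paired with warm recording. That remedy rests on one agonist, so verify it for both of yours.

1. Using a fresh coverslip for each cell, heat once to about 60 °C without agonist.
2. Cool to a subthreshold 42 °C, stay there, and record a baseline for subtraction.
3. Replace the timed steps with applications that continue until the current settles.
4. Compare maxima only if each compound's response also levels off across its highest concentrations.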